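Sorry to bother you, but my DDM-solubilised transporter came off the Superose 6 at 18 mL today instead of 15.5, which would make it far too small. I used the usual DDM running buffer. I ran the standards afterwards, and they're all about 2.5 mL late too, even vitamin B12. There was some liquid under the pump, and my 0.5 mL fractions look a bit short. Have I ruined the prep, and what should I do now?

Your prep is very probably fine. This looks like a leak at the pump: the system plots the volume it thinks it has delivered, so if some buffer escapes before the column, everything appears late. That explains the puddle, the short fractions and the shifted standards, and a problem with your transporter couldn't move vitamin B12. A leak upstream of the injection valve also loses only buffer, so your protein should all be in the tubes.

Keep the fractions on ice or at 4 °C, and choose them by the UV peak you saw today rather than the usual tube numbers. Run a gel across the peak. If the band is right and the peak has its usual shape, pool it and carry on. There's no need to rerun the whole prep, which would cost you protein and could strip more lipid.

For the instrument, dry everything, run at your usual flow rate with the column attached, and hold tissue against the pump fittings, purge valve and underside of the pump heads. Collect the outflow for ten minutes in a weighed tube, too. If I'm right, you'll get roughly 85% of the set volume, which would make your fractions about 0.43 mL.

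A loose fitting or a purge valve that isn't fully closed is the easiest fix, so stop the pump and reseat it, replacing the connector if it still weeps. Liquid from behind the pump head, or a rising level in the piston rinse bottle, points to a worn piston seal that needs replacing. Afterwards, purge both heads with degassed buffer, since trapped air also reduces flow. If delivery is still low, clean the check valves or call whoever services it, and warn the next user.

Once the outflow weighs correctly, rerun the standards. If you want a trace for your records, inject a small aliquot of your pool, which should be back near 15.5 mL.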